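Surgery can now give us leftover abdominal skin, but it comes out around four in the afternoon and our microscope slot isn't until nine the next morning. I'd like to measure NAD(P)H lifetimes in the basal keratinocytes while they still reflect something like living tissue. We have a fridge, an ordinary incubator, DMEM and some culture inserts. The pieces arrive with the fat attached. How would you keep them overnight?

I'd culture it overnight at the air-liquid interface.

1. Collect it in cool DMEM with penicillin and streptomycin.
2. Remove the fat, thin to about 1 mm so nutrients can penetrate, and cut 8 mm pieces.
3. Place them dermis down on inserts, with antibiotic-supplemented DMEM below and the epidermis dry.
4. Incubate at 37 °C in 5% CO2. Without CO2, use HEPES-buffered, low-bicarbonate medium in a humid box.
5. Change to warm, phenol red-free medium at eight, then image the centres at 32 to 37 °C, mounting each just beforehand to limit hypoxia.

Refrigerate a spare on medium-dampened gauze as a fallback, and rewarm it for an hour before imaging. Lifetimes can shift either way, so try to get one evening slot for a fresh baseline.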